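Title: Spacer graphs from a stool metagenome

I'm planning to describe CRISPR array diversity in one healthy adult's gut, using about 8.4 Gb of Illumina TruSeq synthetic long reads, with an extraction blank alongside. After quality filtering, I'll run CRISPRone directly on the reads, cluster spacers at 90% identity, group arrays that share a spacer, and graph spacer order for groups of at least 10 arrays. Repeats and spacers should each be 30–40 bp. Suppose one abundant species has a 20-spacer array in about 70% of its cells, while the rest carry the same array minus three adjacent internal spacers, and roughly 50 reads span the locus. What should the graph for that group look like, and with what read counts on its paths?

I'll follow one array through. Both variants belong to one species, so they should extract alike. The full array is roughly 1.4 kb and the deletion roughly 210 bp, too small a change in a 10 kb fragment to bias size selection or amplification much.

Fragments are then diluted into wells, amplified and assembled from short reads. Could that drop spacers? Each 30–40 bp repeat is shorter than those reads, so unique spacers anchor both sides. Fifty molecules spread over hundreds or thousands of wells will seldom share one, limiting mixed assemblies. PCR recombination between repeats might produce an occasional oddity, but would hardly give the same deletion in about 15 independent molecules.

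Finally, clustering at 90% absorbs about three errors per spacer without merging unrelated ones. The variants share 17 spacers, so they form one group, well above the ten-array threshold.

I expect a 20-node chain with one bypass. The shared stretches carry about 50 reads, the path through the three internal spacers about 35, and a single edge joining their flanking spacers about 15, give or take roughly three from sampling. Reads ending within the array would add partial paths without creating new branches.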